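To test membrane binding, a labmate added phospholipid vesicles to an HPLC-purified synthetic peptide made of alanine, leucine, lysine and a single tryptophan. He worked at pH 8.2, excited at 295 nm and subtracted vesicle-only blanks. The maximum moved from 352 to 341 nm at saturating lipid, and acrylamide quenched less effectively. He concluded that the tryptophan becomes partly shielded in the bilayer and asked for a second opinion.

The conclusion is sound. Emission near 341 nm at this pH would need a tryptophan-free control if the sample contained tyrosine, since an unusually acidic tyrosine can lose its proton, absorb 295 nm light and fluoresce in that same region. This peptide is built from four kinds of amino acid, and tyrosine is not among them, so that interference cannot occur.

His blanks already account for the vesicle background. He can assign the band to tryptophan and present the shift and reduced quenching as evidence of partial shielding, without synthesizing another peptide.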